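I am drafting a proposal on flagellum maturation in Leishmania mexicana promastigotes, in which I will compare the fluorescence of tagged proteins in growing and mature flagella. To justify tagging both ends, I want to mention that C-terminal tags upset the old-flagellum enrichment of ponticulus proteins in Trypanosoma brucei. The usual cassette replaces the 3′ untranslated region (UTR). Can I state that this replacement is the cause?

No, offer it as one candidate. You can say outright that two related ponticulus proteins in procyclic T. brucei prefer old flagella with N-terminal mNeonGreen, and that C-terminal tagging disrupts this. The 3′ UTR is a major regulator of expression, so exchanging it could alter when or how much protein is made. However, the tag might instead hinder contacts that hold back incorporation, or the fusion might enter the growing flagellum without being built in.

Mention also that the L. mexicana ortholog of one of these proteins still prefers mature flagella when tagged C-terminally. In your organism, tagging both ends is a sensible precaution.

Propose separate lines with the same fast-maturing fluorophore, keeping the native 3′ UTR in the N-terminal one, and use antibody staining of untagged cells to settle conflicts. A C-terminal fusion with the native UTR would test your explanation wherever the two ends differ.

For the proposal, write: "C-terminal tagging disrupts old-flagellum enrichment of two ponticulus proteins in procyclic T. brucei, possibly through altered expression or interference by the tag."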